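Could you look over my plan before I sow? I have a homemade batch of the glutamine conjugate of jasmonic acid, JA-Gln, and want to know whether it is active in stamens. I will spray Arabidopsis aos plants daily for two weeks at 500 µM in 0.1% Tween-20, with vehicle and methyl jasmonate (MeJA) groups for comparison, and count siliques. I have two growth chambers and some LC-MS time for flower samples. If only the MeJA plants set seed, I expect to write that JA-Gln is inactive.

That conclusion would not follow, because the known active hormone fails the same test. Homemade jasmonoyl-isoleucine (JA-Ile) sprayed at 500 µM gives essentially no siliques on aos, although MeJA restores fertility reliably. Conjugates may not reach the anthers in closed buds in time, though low potency of homemade JA-Ile has not been excluded. Here is what I would do.

First, sow enough for a JA-Ile group and treat it exactly like the JA-Gln group: sprayed, at 500 µM, in 0.1% Tween-20, daily for two weeks. This one extra treatment is the essential change, since it tells you whether your assay can detect an active conjugate.

Second, put the MeJA plants in their own chamber, because MeJA is volatile. Give them 440 µM in 0.1% Tween-20 on the same schedule. Their role is to confirm that your plants are capable of rescue.

Third, count siliques on the JA-Ile and MeJA plants before interpreting anything else. If only MeJA works, sterile JA-Gln plants tell you nothing about activity either way.

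Fourth, don't let the LC-MS stand in for that check. Sprayed flowers contain the conjugate and its metabolites without becoming fertile. JA-Gln sprays even bring the JA-Ile signal in aos flowers to roughly the wild-type level, with no siliques to show for it. Grinding up a flower loses the information about which cells received the compound and when.

Fifth, should JA-Ile fail, don't stake your stock on dipping or doubling the dose. Both sprays and dips fail at 1 mM in aos gh3.10 jar1, a triple mutant that MeJA itself rescues only weakly. I can't offer an established fix, but you could try JA-Ile of verified potency inside the buds of a few plants and watch for siliques.

Unless your matched JA-Ile rescues reproducibly, replace "JA-Gln is inactive" with "the fertility test was inconclusive."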